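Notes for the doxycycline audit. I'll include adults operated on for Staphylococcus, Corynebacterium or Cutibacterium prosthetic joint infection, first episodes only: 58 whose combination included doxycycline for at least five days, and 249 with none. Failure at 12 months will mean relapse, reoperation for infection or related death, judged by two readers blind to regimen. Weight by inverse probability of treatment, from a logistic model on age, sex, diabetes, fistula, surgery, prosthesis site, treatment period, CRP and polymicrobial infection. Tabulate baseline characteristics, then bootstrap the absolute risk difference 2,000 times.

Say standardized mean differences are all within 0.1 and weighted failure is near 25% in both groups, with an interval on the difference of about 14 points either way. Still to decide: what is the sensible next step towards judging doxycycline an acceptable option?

Let's start with what failure responds to: surgery, organism, companion antibiotics and host, as well as doxycycline. If doxycycline contributed nothing, effective surgery and partner drugs could still give us similar rates.

Could our simple logistic model have produced faulty weights? Balanced means don't guarantee balanced interactions or tails, but a hidden imbalance would need to be large and strongly prognostic. Roughly, a ten-point imbalance in a feature adding twenty points of risk shifts our answer only two points.

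We also require five days of doxycycline, often started as oral step-down, so very early failures fall among the controls. If roughly 5% failed that early, their comparable rate would be about 21%. That merits a landmark check, but would leave our conclusion unchanged.

So we have an encouraging result that still allows about 14 extra failures per hundred patients, too many to claim non-inferiority. Our next step is a prospective, preferably randomised, multicentre non-inferiority study, stratified by organism and surgery, with companion drugs specified and tolerability recorded. With 25% failure, a prespecified ten-point margin, 80% power and one-sided 2.5% alpha, we need roughly 300 patients per arm.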